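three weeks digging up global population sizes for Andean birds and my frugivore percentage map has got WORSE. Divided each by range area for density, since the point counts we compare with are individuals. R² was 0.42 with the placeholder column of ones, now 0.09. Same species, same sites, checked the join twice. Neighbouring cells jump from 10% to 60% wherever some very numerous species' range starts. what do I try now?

Go back to the column of ones as your default. Equal weights often track counts of individuals as well or better, because ignoring abundance adds little bias unless frugivores are systematically commoner or rarer than other species. Population divided by range area is a crude local density: it gives a species its full average abundance right up to the range edge, so one numerous bird swamps a cell.

Diet and abundance could be linked in the Andes, so compare log counts of frugivores and other species within each site. If they differ little, better weights probably won't gain you much.

If they differ clearly, list the five most heavily weighted species at a few of the worst sites and jumps, and compare them with the counts. What you find tells you which fix matters most:

- If they are present but far too dominant, compress the densities. Raise them to powers of 0, 0.25, 0.5 and 1, where 0 is your placeholder map and 1 is the current one. This is the quickest thing to run.
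- If they are absent at that elevation or in that habitat, clip each range to its elevation limits and suitable land cover, at 1 km or finer. Andean outlines include a lot of unsuitable ground, so this is worth doing with equal weights too. Divide population by the remaining area, and compare at each site's own elevation. Abundant open-country birds such as Eared Dove can otherwise dominate forest sites.
- If they are overpredicted mainly near their boundaries, taper density inwards from the edge and rescale to the same total. Go gently with narrow montane ranges, which are nearly all edge.
- If their densities are implausible everywhere, check the denominator. A global population needs the global range area, and using a range cropped to your study region greatly inflates widespread species.

Choose among versions by holding out whole valleys or transects, so that you aren't just tuning to these counts. Also drop groups the counts exclude or sample badly, such as nocturnal birds and flyovers, from both sides.

Unless something beats it on the same test, use the unweighted map, describe it as the percentage of species, and report the weighting as a sensitivity analysis. Many global population estimates are very rough, and showing that they don't improve local predictions is a useful result from your three weeks.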